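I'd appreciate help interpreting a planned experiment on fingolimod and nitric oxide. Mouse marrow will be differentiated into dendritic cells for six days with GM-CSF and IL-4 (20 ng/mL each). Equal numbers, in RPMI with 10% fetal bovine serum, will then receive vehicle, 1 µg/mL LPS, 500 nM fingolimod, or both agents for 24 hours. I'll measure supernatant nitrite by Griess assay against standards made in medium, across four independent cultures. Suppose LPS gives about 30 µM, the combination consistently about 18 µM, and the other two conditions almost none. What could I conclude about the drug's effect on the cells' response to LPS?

The Griess readout relies on cells making enough nitric oxide for nitrite to accumulate in a compatible medium. LPS-stimulated mouse marrow cultures meet that requirement, and 18–30 µM is comfortably measurable. RPMI contains nitrate, but the assay does not detect it without a reduction step, and standards in medium account for background colour. Fingolimod at 500 nM is far too dilute to consume 12 µM nitrite directly.

Cell loss could mimic suppression, but roughly 40% of the producing cells would have to be lost early. Fingolimod toxicity generally requires several micromolar, and serum binding lowers exposure further, so this is unlikely. A viability reading at harvest would confirm it.

GM-CSF cultures also contain macrophage-like cells, which may supply much of the nitrite. That limits attribution to a particular cell type without affecting the treatment comparison.

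The reasonable conclusion is that fingolimod reduces LPS-induced nitric oxide output, measured as nitrite, by about 40% in these marrow-derived dendritic cell cultures, while inducing essentially none alone. The result does not show whether this involves less inducible nitric oxide synthase, lower enzyme activity or sphingosine-1-phosphate receptors, nor whether other LPS responses are dampened.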